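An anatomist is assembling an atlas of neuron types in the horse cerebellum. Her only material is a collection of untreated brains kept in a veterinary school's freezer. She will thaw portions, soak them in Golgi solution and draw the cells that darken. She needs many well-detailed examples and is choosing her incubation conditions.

A neuron appears only if it survives until impregnated. Thawing restarts enzymatic breakdown, while stain needs time to diffuse inward. In a simple model, survival is exp(−kt), where k is the decay rate and t is the stain's arrival time.

Cooling lengthens t but generally reduces k proportionally more, so survival rises. Conventional warm incubation therefore sacrifices cells for speed.

It follows that she should use 3 mm slices, prechilled Golgi-Cox solution and an ice-water bath, allowing 30 days for slower filling and accepting somewhat shorter visible dendrites. This extrapolates from limited human evidence, so she should check adjacent horse pieces warm and cold.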